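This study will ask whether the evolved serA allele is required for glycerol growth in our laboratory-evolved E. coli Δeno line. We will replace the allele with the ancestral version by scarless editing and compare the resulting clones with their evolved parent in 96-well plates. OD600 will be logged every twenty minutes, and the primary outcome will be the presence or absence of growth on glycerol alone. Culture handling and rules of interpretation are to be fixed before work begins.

All precultures will contain xylose plus succinate and no glycerol. The obvious medium, glycerol plus succinate, yields some revertant cultures that grow in the assay and carry new serA mutations, so a required allele can be scored as dispensable. The likely explanation is that glycerol favors suppressors during preculture. Washing does not by itself prevent the problem. Xylose supplies the same side of the block, and in this line we expect it to leave revertants flat for at least five days.

**Replication.** Eight separate verified revertant colonies will each found one preculture in M9 with 40 mM succinate. Xylose will initially be 10 mM, taken from a provisional range of 5 to 10 mM. The evolved parent will receive the same medium.

**Assay.** Cells will be washed three times in M9 lacking carbon, with three-minute spins at 6,000 × g, and inoculated at OD600 0.01 into M9 containing 20 mM glycerol. Each preculture will also seed succinate-supplemented wells as a viability control. Recording will continue for at least 120 hours.

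**Display.** Every culture will have its own curve, since pooling would obscure individual escapes.

**Follow-up.** We will sequence the complete serA gene from each revertant culture that grows on glycerol alone. Genotyping just the edited position would overlook substitutions elsewhere. Should escape persist, we will first try restreaking stocks to single colonies on glycerol-free plates with minimal passaging, bearing in mind that freezer stocks and maintenance media can contain glycerol.

**Interpretation.** Scattered growth among replicates will be taken to suggest suppressors. Uniform growth will be taken to suggest dispensability only after sequencing shows no new mutations. We will conclude that the data support a requirement for the evolved allele when the parent grows on glycerol and the revertants grow only in the supplemented wells.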